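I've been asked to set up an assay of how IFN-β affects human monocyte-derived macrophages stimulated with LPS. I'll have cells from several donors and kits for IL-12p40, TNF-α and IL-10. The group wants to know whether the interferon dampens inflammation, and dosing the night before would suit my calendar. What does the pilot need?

I should check timing. In mouse marrow-derived macrophages infected with M. tuberculosis, IFN-β at infection lowers IL-12p40 and TNF-α, while an 8–12 h lead raises them. IL-10 rises regardless. That reversal isn't established for human cells or LPS.

I'll give 2 ng/ml human IFN-β 12 h before or with LPS, reading cytokines 24 h after stimulation against identically handled LPS-plus-vehicle wells for each donor. If nothing responds, I'll verify the interferon's activity. Where schedules agree, one prediction covers that cytokine. Where they differ beyond replicate scatter, I'll predict separately and test intermediate times.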